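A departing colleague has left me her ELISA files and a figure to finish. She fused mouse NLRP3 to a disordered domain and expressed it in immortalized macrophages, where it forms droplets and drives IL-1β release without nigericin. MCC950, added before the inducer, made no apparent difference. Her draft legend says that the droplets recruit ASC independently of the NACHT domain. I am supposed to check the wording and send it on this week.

Her data cannot support that sentence yet. Condensation itself may loosen closed NLRP3 enough to defeat MCC950, even with an unaltered sequence and drug present throughout, while NACHT remains essential. That explanation is only inferred, so I need direct tests of dependence. I will confirm the stock on R258W, then titrate RRx-001 and CY-09, plotting 100 × treated/vehicle at doses harmless to a trimerized pyrin control. I will also mutate the fusion's Walker A motif. If the drugs and mutation suppress release, her legend must say that signaling requires NACHT.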